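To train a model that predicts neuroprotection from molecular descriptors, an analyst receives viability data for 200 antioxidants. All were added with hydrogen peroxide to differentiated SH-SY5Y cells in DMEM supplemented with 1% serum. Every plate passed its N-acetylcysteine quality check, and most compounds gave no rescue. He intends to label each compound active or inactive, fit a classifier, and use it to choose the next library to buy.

Retest the negatives in Neurobasal before training.

Question 1. Why doubt plates that passed?

DMEM with 1% serum can hide protectants, and the model would learn those misses. N-acetylcysteine passes in either medium.

Question 2. How is the retest done?

Move cells into serum-free Neurobasal-A with 0.4% antioxidant-free B27 one day early. Retitrate peroxide to match the original injury, then add it with compounds for 24 hours, including 5 µM carnosic acid as a reference.

Question 3. How many labels will change?

The evidence is too thin to say. Compare a varied subset in both media first, and label by medium.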